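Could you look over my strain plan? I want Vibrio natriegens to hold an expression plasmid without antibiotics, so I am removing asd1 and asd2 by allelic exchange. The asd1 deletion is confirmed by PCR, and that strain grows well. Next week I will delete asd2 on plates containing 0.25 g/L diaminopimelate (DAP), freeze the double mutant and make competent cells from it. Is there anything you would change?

Put a plasmid constitutively expressing asd1 into the cells before you delete asd2. Added DAP does not appear to rescue V. natriegens once synthesis is gone, so your plates would probably yield no double mutants. Poor import is the suspected, unmeasured cause. Your first deletion worked because asd2 still supplied the activity.

Make sure the plasmid lacks the deletion's homology arms, then edit on ordinary salt-supplemented medium while selecting for it. Identify mutants by PCR from outside the arms and by sequencing, because they will not require DAP.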